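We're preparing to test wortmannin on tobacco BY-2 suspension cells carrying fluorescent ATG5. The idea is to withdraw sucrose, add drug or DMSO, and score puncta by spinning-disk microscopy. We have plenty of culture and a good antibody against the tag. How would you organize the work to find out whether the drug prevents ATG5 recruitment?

Use that spare culture to measure membrane-associated ATG5 from the same flasks you image. This matters more than any refinement of the counting. When Arabidopsis roots are starved with another inhibitor, phenylarsine oxide, tagged ATG5 turns diffuse even as its amount in the crude membrane pellet rises. That doesn't predict what wortmannin will do in tobacco, but it is good reason to take both measurements.

1. Set up fed and starved cultures, each with wortmannin or DMSO. Image and harvest them at the same time.
2. Lyse the cells cold without detergent, and clear the extract twice for 15 minutes at 1,600 × g. Save some to measure total ATG5.
3. Divide each extract and bring one half to 1% Triton X-100. Spin both halves for 20 minutes at 137,000 × g.
4. Probe lysate, supernatant and pellet for the tag. Use PIP2;7 and UGPase as membrane and soluble markers if the antibodies recognize their tobacco counterparts, and make sure Triton shifts the membrane marker into the supernatant.
5. Examine any ATG5 left in the drug-treated pellet. If it depends on starvation and Triton releases it, describe it as associated with an unidentified membrane. If it withstands Triton or is just as abundant in fed cells, don't offer it as evidence of recruitment.
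6. Measure ATG8 lipidation separately by running pellets on a 13% gel with 6 M urea. An atg5 null identifies the lipidated band, so use a tobacco knockout if you can get one. Try 30 minutes of starvation first. That timing suits Arabidopsis, where the band fades through degradation by 3 hours, and a short time course will show whether it suits BY-2.

Should wortmannin lower puncta and pelleted ATG5 without changing the total, write that it impairs recruitment or retention. Should the two disagree, show them alongside the lipidation blot and state that the blocked step is unresolved.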